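A dish of malaria parasites can yield no gene-disrupted survivors simply because the construct works poorly. If every failure is scored as an essential gene, technical failures among the many dispensable genes can outnumber real requirements. Any rare category can fill up with mistakes from a common one.

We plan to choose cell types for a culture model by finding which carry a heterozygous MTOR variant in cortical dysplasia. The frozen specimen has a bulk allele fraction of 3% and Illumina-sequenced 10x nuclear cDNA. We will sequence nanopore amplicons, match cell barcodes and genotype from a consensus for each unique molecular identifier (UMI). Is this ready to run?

Here too, an uncommon state is accepted without corroboration, so occasional errors in the majority could dominate.

| Parasite screen | Lesion |
|---|---|
| Dispensable genes | Noncarrier nuclei |
| Technical failures | Spurious molecules, probably from chimeras or tag errors |
| False essential genes | False mutants, suggesting the wrong cells to culture |

The plan needs an addition, because barcode matching and consensus can still yield implausibly many mutants. Build a strict set requiring each barcode and UMI pair to appear in the Illumina reads for MTOR. Compare both sets with the expected 3–6% of genotyped nuclei. Choose cell types from strict calls, keeping permissive calls only for expression comparisons within those types. Labs disagree about microglia, so if mutant microglia survive strict calling, check their DNA before excluding them.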